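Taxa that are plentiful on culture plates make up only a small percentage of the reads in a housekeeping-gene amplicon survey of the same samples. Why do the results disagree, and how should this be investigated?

Most likely, the two methods are measuring different things. Plates favour organisms that grow under your conditions, while amplicons also count dead cells and those that will not grow, so a minority can dominate the plates. However, the survey could also be undercounting them.

I would investigate in this order:

1. Check culture selectivity by comparing colony counts with total load from qPCR or microscopy. If colonies represent only a small fraction, both results may be right. Try other media, atmospheres and longer incubation, and use propidium monoazide treatment if dead cells are likely.
2. Check primer bias, which is common with protein-coding genes. Identify several isolates and compare their genes with your primers, especially at the 3′ ends. Mismatches call for revised primers or a lower annealing temperature.
3. Check extraction, particularly for Gram-positives and spore formers. If stronger bead beating raises their share, adopt it.
4. Check the analysis by searching discarded and unassigned reads for your isolates' sequences, then add missing references or correct the filters. With broad degenerate gyrB primers, many food Firmicutes yield mostly the paralogue parE, so if you find it, sum both genes' reads for each species.

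The most informative single experiment is to sequence two mock communities of your isolates and the survey's dominant taxa, one of counted cells and one of purified DNA. Distortion in cells alone implicates extraction, while distortion in both implicates PCR or analysis. If doubt remains, use taxon-specific qPCR or shotgun sequencing.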